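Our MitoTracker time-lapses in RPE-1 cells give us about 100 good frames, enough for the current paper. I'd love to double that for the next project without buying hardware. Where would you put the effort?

I'd put it into halving the light per frame, which should roughly double your run if bleaching or photodamage is the limit. First make sure the sample is lit only during acquisition, using hardware triggering or blanking if available. Then halve the power and recover signal with 2×2 binning if resolution allows, or a pinhole of 1.5 to 2 Airy units on a confocal. Drop unnecessary z planes, focus in transmitted light and use phenol red-free medium. Judge the result by whether your analysis still works, since segmentation often tolerates noisy images.

Next, look at what ends your current movies. If mitochondria fade but remain tubular, less light may be all you need. If they bead, swell or leak dye, that suggests phototoxicity, so also try loading at 25 to 50 nM for 20 minutes.

Should that fall short, PKmito Red or Deep Red is designed for gentler long recordings, though both depend on membrane potential. For a long project, a stable line with matrix-targeted mStayGold is worth the few weeks it takes.

One afternoon should settle it. Compare current settings, half power, and half power with less dye for 250 frames each. Measure brightness within the mitochondria in each frame as well as per cell, since MitoTracker can leak into the endoplasmic reticulum and keep the whole-cell mean high. Finish each run with a snapshot of an unexposed field, which shows whether your imaged cells still look as they should.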